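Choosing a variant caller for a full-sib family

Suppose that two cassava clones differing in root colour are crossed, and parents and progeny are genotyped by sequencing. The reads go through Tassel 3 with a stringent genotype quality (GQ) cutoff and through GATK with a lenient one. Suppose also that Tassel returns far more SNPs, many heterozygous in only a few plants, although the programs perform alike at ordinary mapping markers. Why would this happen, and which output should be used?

An allele carried by one heterozygous parent passes to about half the progeny. Sites with only a few heterozygotes do not fit this pattern, which strongly implies that they are monomorphic. Tassel 3 at GQ ≥99 can yield about 30 times as many spurious SNPs as GATK 3.4 at GQ ≥20, with the excess at just these sites. An assessment confined to segregating markers therefore misses it. The gap is established within a cassava family, with the callers using different aligners, and other families and versions need their own check.

The cause is unsettled. Tassel ignores base qualities, which might let low-quality errors become heterozygotes. Its model might instead be too readily convinced by a few stray reads of high quality.

To compare the outputs, first remove unrelated samples, repeats and sites fixed for the non-reference allele. Filter by GQ and retain sites called in roughly 80% of individuals or more. Then classify each caller's sites by observed heterozygosity (Ho, the proportion of called individuals that are heterozygous) and minor allele frequency (MAF), imposing no minimum MAF.

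| Ho | MAF | Inferred cross | Errors to count |
|---|---|---|---|
| <0.2 | Any | AA×AA | Calls with the minor allele |
| 0.2–0.8 | ≤0.37 | AA×Aa | Minor-allele homozygotes |
| 0.2–0.8 | >0.37 | Aa×Aa | Homozygous parents |
| >0.8 | Any | AA×aa | Homozygous progeny |

Keep the totals separate, because Tassel does much worse in the first class but better in the last. Since GQ means different things in the two programs, repeat at several cutoffs and compare where the two middle classes hold the same total number of calls for each caller. The procedure has not been benchmarked on independently determined genotypes, and it cannot see errors consistent with inheritance.

Counting low-Ho SNPs on a single chromosome at those cutoffs reveals an excess, though not its origin. When both counts are small beside the segregating SNPs, choose by the other classes. When both are large, discard the low-Ho sites. When your caller gives several times more, discard them or change callers and count again.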